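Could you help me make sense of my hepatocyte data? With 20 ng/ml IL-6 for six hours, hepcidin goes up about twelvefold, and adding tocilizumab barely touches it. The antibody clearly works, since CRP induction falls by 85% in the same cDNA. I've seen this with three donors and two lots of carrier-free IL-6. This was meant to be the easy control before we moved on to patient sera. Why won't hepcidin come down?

My best bet is that the block is incomplete, and hepcidin needs less IL-6 signal than CRP does. Your remaining 15% of CRP induction suggests some signal gets through. If 20 ng/ml is well above saturation for hepcidin, you could remove most of the signaling and still sit on its plateau.

The quickest test is an IL-6 titration in one donor. Try 0, 0.1, 0.3, 1, 3 and 20 ng/ml, with tocilizumab or control IgG at 50 to 100 µg/ml, added an hour beforehand and left in. Measure both transcripts at six hours, and phospho-STAT3 at 30 minutes and six hours. At the top dose, also include 1 µM ruxolitinib and, separately, an IL-6 neutralizing antibody.

- If tocilizumab works at lower IL-6 doses and shifts the hepcidin curve rightward, saturation is the answer. Use a dose giving 50 to 80% of maximal induction as your control.
- If phospho-STAT3 persists and hepcidin only falls with ruxolitinib or anti-IL-6, receptor blockade is still inadequate. Try fresh tocilizumab, or combine it with anti-IL-6.
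- If hepcidin stays high with phospho-STAT3 fully suppressed, look for a handling difference, since fresh serum can induce it through BMP signaling. Use time-matched vehicle wells with identical medium changes, and check ID1. A contaminant is unlikely with two carrier-free lots.

Patient sera will usually contain far less IL-6 than 20 ng/ml, especially once diluted, so tocilizumab may work well there. A more relevant control is healthy serum spiked with IL-6 at your patients' levels, with and without antibody. Keep the serum percentage constant, and compare against healthy serum, because its BMPs can raise hepcidin independently of IL-6.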